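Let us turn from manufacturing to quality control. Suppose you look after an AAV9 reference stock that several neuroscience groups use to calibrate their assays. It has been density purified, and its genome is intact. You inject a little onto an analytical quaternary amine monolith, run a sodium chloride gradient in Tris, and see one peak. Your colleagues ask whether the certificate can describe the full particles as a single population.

Most people would count peaks and sign, but without magnesium, different capsids can elute together. Some full particles display the acidic VP1 N-terminus, with ordinary density and barely more deamidation. Magnesium lets you resolve them as a later peak.

So repeat your run with 2, 5 and 10 mM MgCl₂ in both buffers, and probe intact fractions with an antibody against that region. Two millimolar can suffice for AAV9 on a high-resolution monolith, whereas for AAV8 only ten is established. Lower potency is suggested only for AAV8, so measure yours before claiming it.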